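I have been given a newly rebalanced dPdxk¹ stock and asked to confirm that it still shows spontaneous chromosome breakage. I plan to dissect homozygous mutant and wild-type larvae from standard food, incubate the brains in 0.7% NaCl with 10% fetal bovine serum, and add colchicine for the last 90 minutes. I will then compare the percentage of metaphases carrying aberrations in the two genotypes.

This is the pyridoxal kinase mutant whose cells can resist colchicine, so I should recall when that happens. It takes added glucose. In brains incubated with 1% glucose, about two fifths of mitotic cells hold on to their spindles, and then it is worth staining for tubulin and using tyrosine to reduce the resistance.

My medium is just saline and serum. Without added glucose, mutant and wild-type brains both lose their spindles under standard treatment, so the genotype alone gives me no reason to expect unequal arrest. Tyrosine's known benefit is more complete spindle loss, and there is nothing here for it to improve.

I will therefore give both genotypes 10 µM colchicine for the planned 90 minutes, fix them, and make the spreads in the normal way. I will code the slides, score well-spread metaphases from several brains of each genotype, and divide the number with aberrations by the number scored. Pyridoxal phosphate stays out of the medium, because I want to see the unrescued phenotype. The standard protocol goes ahead unchanged.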